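The hardened plaque on ancient teeth holds DNA from two closely related gum bacteria, easily mistaken for one. The species lacking certain virulence genes is better represented in old samples, so pooling them suggests that the genes arrived recently. In general, turnover in the kinds being sampled can masquerade as change within a single population.

**Worked case**

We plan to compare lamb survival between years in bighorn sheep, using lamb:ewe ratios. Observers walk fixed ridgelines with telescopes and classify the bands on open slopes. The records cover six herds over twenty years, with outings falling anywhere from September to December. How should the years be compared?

Bands on open slopes, like DNA recovered from teeth, are a mixture whose proportions nobody controls. Ewes with and without lambs stand for the two species, and weeks for centuries. Should mothers become easier to find as autumn passes, years surveyed late would be wrongly ranked as good ones. Separating the types, which works for bacteria, would destroy the ratio we want.

Caribou calf:cow ratios can climb in autumn despite calf mortality, possibly because mothers rejoin visible groups late. Whether sheep do likewise needs checking, so don't presume that late counts err low. Regress ratio on day of year and year, with a random herd intercept, treating growth and decline separately. Confirm that dates haven't drifted steadily over the years. Adjust every ratio to mid-October using the fitted slope and both its confidence limits, add sampling error, and accept only differences that remain.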